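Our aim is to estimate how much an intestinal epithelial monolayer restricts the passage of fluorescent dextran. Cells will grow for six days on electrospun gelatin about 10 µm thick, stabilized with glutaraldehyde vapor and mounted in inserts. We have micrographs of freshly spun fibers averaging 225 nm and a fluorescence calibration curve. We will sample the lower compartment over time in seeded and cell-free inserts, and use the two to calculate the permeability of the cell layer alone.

The estimate depends chiefly on keeping the support porous. Vapor above aqueous glutaraldehyde carries enough water to fuse bare gelatin, even when framed. A fused support could dominate transport resistance, leaving the cell contribution as a small difference between large, variable numbers. Milder crosslinking would risk the support dissolving during culture.

We will therefore crosslink the gelatin on a thick, removable bed of polyvinylpyrrolidone (PVP) fibers. This layer slumps into a film and apparently takes up moisture without engulfing the gelatin.

1. A 175 µm PVP layer will be spun from 10% w/v polymer (1.3 MDa) in ethanol, at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. Gelatin will be spun straight onto it, with thickness calibrated by dispensed volume, and stacks will be stored desiccated.
3. Stacks will be held over 25% glutaraldehyde for 90 minutes at room temperature, in a closed chamber within a fume hood. Chamber volume and mat area will stay fixed.
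4. Both faces will be imaged, and about 100 gelatin fibers will be measured before and after exposure. Batches will pass if those fibers remain separate and unthickened. A continuous PVP underside is expected.
5. Dry stacks will be clamped without sharp bending, gelatin on the seeding side, before any ethanol disinfection.
6. Immersion will remove the PVP. Inserts will then receive four hours in 2 M glycine, two buffered saline washes, and equilibration in medium.
7. Permeability will be calculated as P = (dQ/dt)/(A × C0), where dQ/dt is the steady rate of dextran arrival, A is membrane area, and C0 is donor concentration. The monolayer value follows from 1/P_cells = 1/P_seeded − 1/P_blank, using blanks incubated equally long.

Evidence for the backing is sparse, and its mechanism is inferred. The first run will include gelatin-only membranes for imaging and blank permeability, and will confirm that the supports survive six days in medium.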